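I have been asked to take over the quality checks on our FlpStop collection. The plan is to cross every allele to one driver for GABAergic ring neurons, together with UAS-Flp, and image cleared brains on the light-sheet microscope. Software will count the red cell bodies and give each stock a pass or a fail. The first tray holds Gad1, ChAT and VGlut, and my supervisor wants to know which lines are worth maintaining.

A quick pass through this tray could make me discard good ChAT and VGlut stocks. Their reporters sit inside genes that GABAergic cells probably keep silent, so they may stay dark even with GAL4 and Flp present. Gad1 and VGlut insertions do just that in cholinergic Mi1. I am extrapolating from that one cell type, so I will check expression, predict each pairing and use Gad1 as my likely positive control. Every allele predicted or found to be dark also gets crossed to nSyb-GAL4 with UAS-Flp. Any that gives a reproducible pattern there passes.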